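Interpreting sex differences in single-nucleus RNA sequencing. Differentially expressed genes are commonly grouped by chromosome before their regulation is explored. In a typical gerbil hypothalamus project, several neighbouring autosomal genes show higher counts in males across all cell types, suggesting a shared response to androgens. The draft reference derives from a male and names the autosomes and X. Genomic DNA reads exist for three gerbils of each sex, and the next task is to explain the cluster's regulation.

Begin by measuring whether females possess the cluster's DNA. When a male's assembly has no Y chromosome, long stretches of Y can be lodged in an autosome or the X. RNA counts cannot distinguish a gene that females repress from one they lack.

Express each gerbil's genomic depth relative to its autosomal average, counting uncovered positions as zero. Plot female and male means in windows through the cluster and onward across the genome, since chromosome totals dilute the signal. Equal depth fits autosomal or pseudoautosomal sequence, and doubled female depth fits the X. Wherever females fall below roughly 30% of males, regard the region as possibly Y.

Verify that the difference holds in every individual, then test for a PCR product in males alone. Reads from repeats or related X genes can make authentic Y miss the cutoff, so borderline regions also deserve PCR. A confirmed block should leave the autosomal analysis, although its position on the Y remains unknown. Pursue hormonal explanations for the difference once both sexes are shown to carry the genes.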